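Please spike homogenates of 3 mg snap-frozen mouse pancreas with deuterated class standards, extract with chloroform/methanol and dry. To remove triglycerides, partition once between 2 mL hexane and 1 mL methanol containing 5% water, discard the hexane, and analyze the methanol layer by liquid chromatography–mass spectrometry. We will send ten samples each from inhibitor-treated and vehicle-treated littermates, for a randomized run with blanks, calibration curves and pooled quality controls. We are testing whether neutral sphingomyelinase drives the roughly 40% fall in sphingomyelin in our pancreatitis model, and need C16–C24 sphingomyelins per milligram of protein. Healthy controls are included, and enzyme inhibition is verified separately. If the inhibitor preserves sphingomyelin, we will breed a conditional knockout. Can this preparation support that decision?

The step I need to examine is the hexane wash, because anything that enters that layer is thrown away. Sphingomyelin has two long chains, but it also has a zwitterionic phosphocholine head, a hydroxyl and an amide, all poorly solvated by hexane. The 5% water keeps the phases separate, and I expect sphingomyelin to strongly favor the methanol while triglycerides leave.

Chain length could still matter, since C24 species are more hydrophobic than C16 and a class standard won't track each one exactly. With twice as much hexane as methanol, an illustrative twentyfold preference for methanol gives 91% recovery, and a fivefold preference gives 71%. That could bias absolute amounts, but a fixed recovery for each species cancels when I compare that species between groups.

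So I need to ask whether recovery could differ between groups, perhaps because fatty samples carry sphingomyelin into the hexane. Even at 10% fat, 3 mg of tissue contributes only 0.3 mg to 2 mL of hexane. That is too dilute to change the solvent appreciably, and the standards, added before extraction, would follow any class-wide loss. I see no plausible route to creating or hiding a 40% difference.

Is there enough material? At roughly 0.5 nmol per milligram of tissue, I expect around a nanomole of sphingomyelin, ample for this method. Phosphatidylcholine will stay in the methanol too, but chromatography separates it, and the standards and pooled controls address suppression and drift. Pancreas is rich in digestive enzymes, although its abundant lipase and phospholipase A2 attack acyl esters, which sphingomyelin lacks. Normalizing to protein avoids dilution by edema water.

That leaves whether the comparison can answer the question. If the diseased level is 60% of healthy and animals vary by about 20% of the healthy value, ten per group gives a standard error on the difference of about nine points. Substantial preservation should be visible. The healthy controls show how complete it is, and separately verified inhibition makes a negative result interpretable. An inhibitor can't establish which enzyme or cell type is responsible, but that is the knockout's job.

I expect this preparation to support the breeding decision, and I would run it as written.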